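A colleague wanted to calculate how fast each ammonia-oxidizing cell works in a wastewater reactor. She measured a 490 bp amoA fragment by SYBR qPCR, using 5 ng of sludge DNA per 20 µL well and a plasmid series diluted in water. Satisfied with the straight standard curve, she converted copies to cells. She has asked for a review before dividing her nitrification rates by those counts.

The division should wait, because the counts may be severalfold too high, making each cell look too slow. Her standards hold almost no DNA by mass, and with long amplicons such wells can amplify less efficiently than DNA-rich ones. They cross the threshold late, so the sludge is credited with extra copies. A straight standard curve does not exclude this.

She should rerun with pUC19, checked for primer binding sites, at 0.05 ng/µL final. That means 1 µL of a 1 ng/µL stock per reaction, added to the master mix shared by standards, samples and blanks. She should also linearize the standard if it is circular.

For both runs, she should export fluorescence without baseline subtraction, estimate baselines in LinRegPCR, and fit log10 fluorescence against cycle over four to six exponential cycles. Percent efficiency is 100 × (10^slope − 1). This comparison matters because the evidence comes from one laboratory and not every mix responds. Once standards and sludge agree within the 70–110% range, with negative blanks, she can calculate her rates.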